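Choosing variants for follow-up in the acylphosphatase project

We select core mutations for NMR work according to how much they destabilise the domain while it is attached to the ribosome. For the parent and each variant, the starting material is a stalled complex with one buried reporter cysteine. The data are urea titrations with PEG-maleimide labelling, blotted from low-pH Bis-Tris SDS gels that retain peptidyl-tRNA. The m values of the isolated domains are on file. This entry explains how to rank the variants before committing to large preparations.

Applying one densitometry template to every blot is customary, but it can misrank variants. Peptidyl-tRNA may run lower after intermediate urea, even in SDS, and slip out of its box.

1. Run each titration without label, to find the band at each concentration. The shift is known from only one protein system, so do not assume its size.
2. Include portions digested with RNase A after incubation. Level free-chain bands tie the shift to tRNA, so do not reject that variant as cleaved or unfolded. Uneven digests call for checks on digestion, proteolysis and the gel.
3. Adjust the boxes in every lane to capture whole, resolved bands, and obtain f = labelled/(labelled + unlabelled) within the linear range.
4. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], for baseline a, amplitude b and midpoint C. Use points below about 3 M, because ribosomes dissociate at higher concentrations. This range is narrow, so assume the filed m.
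5. Rank by the parent's mC minus the variant's mC, which is the stability lost.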